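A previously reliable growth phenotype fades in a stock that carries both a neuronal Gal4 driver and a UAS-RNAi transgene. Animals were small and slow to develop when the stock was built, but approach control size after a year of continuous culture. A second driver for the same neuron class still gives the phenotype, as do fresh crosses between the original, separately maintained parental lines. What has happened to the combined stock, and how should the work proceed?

The stock has most likely accumulated genetic suppressors. Small, slow animals lose out every generation, so anything weakening the knockdown or its effect spreads. Alternatively, a transgene has been lost through segregation or contamination, or, less likely, silenced. The fresh crosses and second driver support your original phenotype.

Retire the stock, maintain the parents separately and use fresh F1 progeny for every experiment. Repeat key results collected while the effect was fading.

If the cause matters, genotype individual flies for both transgenes, then outcross to UAS-GFP and to the original driver to test each component. If both still work, background suppression is the best explanation.

Should you need a combined stock, rebuild it with tub-Gal80ts and maintain it at 18°C, shifting experimental animals and controls to 29°C.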